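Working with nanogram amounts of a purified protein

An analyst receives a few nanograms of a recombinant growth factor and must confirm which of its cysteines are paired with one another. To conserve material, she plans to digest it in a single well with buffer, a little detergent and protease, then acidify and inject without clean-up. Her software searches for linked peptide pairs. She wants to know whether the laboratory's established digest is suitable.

The established nonreducing digest is the right choice. Omitting reduction causes trouble in ordinary single-cell profiling, where disulfide-linked peptides escape identification. There, DTT in the mix, followed by acidification and a search for unmodified cysteine, can recover them, although success varies by laboratory and should be checked against a DTT-free control.

Here, the linked peptides are the intended measurement, and the software looks for them. DTT would break the bonds and erase the pairing information. The analyst should leave it out and proceed with her usual controls for disulfide scrambling.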